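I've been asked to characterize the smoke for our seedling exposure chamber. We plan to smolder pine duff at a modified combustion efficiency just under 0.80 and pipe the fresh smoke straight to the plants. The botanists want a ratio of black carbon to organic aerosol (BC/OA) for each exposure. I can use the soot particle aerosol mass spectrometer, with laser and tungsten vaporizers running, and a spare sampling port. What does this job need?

My main decision is where to stop counting carbon clusters. In this kind of smoke, C₅⁺ and above supply about 90% of the apparent BC signal, so summing everything would put my ratio above the thermal-optical one. The laser probably chars organics, though ordinary peak overlap could also be responsible. Either way, using only C₁⁺–C₄⁺ (m/z 12, 24, 36 and 48) restores agreement. I can't assume that makes the absolute BC dose accurate.

To check our instrument, I'll put parallel filters on the spare port, analyze them by NIOSH-870 and correct for adsorbed vapor. My reference is elemental carbon divided by 1.8 times organic carbon. It will lie near zero, so I shouldn't rank exposures by small differences.

I also need one sample with the laser on and off, to compare high-resolution large clusters per unit OA. If they persist without the laser, I'll try refitting. Resolved peaks that need the laser suggest charring or real refractory material.

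I'll plan on C₁⁺–C₄⁺, keep our usual sum if it already matches the filters, and report the filter ratio if neither does.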